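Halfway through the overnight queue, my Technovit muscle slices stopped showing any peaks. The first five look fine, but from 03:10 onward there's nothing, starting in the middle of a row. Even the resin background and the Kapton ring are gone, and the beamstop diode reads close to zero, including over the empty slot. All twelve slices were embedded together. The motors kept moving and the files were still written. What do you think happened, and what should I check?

The X-rays almost certainly stopped reaching the sample at 03:10. Losing both the Kapton ring and the diode signal, even over the empty slot, rules out your embedding, and the slices should be fine.

Check these in order:

1. The source may have gone down. Read the generator log for a high-voltage or cooling trip, or the ring current history at a synchrotron. Have the instrument scientist clear any fault and follow the normal restart.
2. A shutter may have closed. If the source stayed on, look for a door or vacuum interlock event. Shutters often stay shut after a fault or beam dump until properly reset.
3. The beam may be blocked or misaligned upstream. If the source is on and the shutter open, ask staff to compare slit, attenuator and optics positions before and after 03:10.

Once the beam is back, check the diode over the empty slot, run silver behenate and repeat a point on a good slice. Keep the first five scans, provided the diode was steady, then rerun the whole interrupted slice and the rest. Leave the holder mounted so your coordinates stay valid.

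For future queues, add a check that pauses acquisition when the diode falls below about 10% of its usual reading through a sample.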